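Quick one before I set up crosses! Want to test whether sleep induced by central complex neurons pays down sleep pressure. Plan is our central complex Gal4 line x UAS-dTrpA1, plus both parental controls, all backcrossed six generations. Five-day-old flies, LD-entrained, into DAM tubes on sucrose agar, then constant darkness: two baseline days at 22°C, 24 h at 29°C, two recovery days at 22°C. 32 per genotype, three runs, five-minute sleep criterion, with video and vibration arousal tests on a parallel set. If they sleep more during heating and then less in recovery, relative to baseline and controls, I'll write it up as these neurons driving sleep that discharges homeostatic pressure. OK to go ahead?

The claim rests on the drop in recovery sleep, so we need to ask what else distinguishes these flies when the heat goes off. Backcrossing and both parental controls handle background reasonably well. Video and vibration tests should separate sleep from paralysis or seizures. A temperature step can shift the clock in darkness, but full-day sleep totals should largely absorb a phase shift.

What distinguishes the experimental flies, then, is that every cell expressing Gal4 has been driven for a day. Are those only central complex cells? Lines named for a brain region often label the ventral nerve cord too, and nothing in your plan excludes that. Brain neurons could induce real sleep while cord neurons separately leave the flies more active after cooling. You would see your predicted pattern without any pressure being discharged, and neither parental controls nor arousal tests would locate the cause. I can't say that your driver does this, but the claim needs both phases to come from the target.

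Set up the crosses with a parallel tsh-Gal80 arm, including its parental controls, to repress Gal4 in the cord. Also image a GFP reporter with and without Gal80 to confirm that cord signal disappears and your brain cells stay labelled. Test whether Gal80 changes the heating and recovery effects separately. If comparable sleep is induced but the later drop vanishes, don't call it homeostatic rebound. If both survive, discharge remains possible, though unproven.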